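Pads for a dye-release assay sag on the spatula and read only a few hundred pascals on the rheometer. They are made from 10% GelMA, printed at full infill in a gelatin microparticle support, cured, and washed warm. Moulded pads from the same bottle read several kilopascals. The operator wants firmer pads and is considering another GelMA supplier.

**Likely cause:** The fabrication route can account for this gap. Support particles probably lodge in the ink and melt out, leaving pores even at full infill. Dilution and weaker curing may contribute. Simple dilution and porosity corrections suggest about threefold softening, but the loss can exceed tenfold and outweigh differences in supplier or functionalization.

**Check:** Divide the moulded G′ by 15–20 for a rough expectation. Then test washed prints from about three batches beside same-ink castings, using sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s. Note each batch's extrusion pressure. After a day in assay medium at 37 °C, determine wet mass over freeze-dried mass. Roughly doubled swelling supports the diagnosis, although it cannot supply a modulus.

**Remedy:** Mould the pads if their shape permits. Otherwise, design around the measured printed value, and judge any replacement ink after printing it. The suggested divisor is not established across inks or baths, so determine your own and check it after changing either.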